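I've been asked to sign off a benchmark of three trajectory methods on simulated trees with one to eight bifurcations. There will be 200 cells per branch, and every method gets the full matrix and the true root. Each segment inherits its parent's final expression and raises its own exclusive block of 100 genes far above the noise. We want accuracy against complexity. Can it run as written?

Thin sampling of large trees is the obvious worry, but cells per branch are fixed.

I am, though, trusting generated data to match their labels as the structure grows. That fails when new parts can wander back towards old ones, so that methods are punished for connections really present in the data. It happens in Splatter's paths mode, where short-circuits multiply with bifurcations and hurt some methods disproportionately.

Folding back requires later changes to undo or duplicate earlier ones. Here every segment moves along genes that no other segment changes, so distant branches stay apart however many we add. I'll approve the plan unchanged, score all eight levels, and attribute any decline to the methods.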